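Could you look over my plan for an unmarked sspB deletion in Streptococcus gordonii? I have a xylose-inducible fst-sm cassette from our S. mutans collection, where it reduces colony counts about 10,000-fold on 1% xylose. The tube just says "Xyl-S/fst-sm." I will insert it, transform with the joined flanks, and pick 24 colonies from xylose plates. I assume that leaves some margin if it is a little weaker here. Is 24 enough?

Sequence that tube first, because it may give you no selection at all. XylR(A7S) and XylR(A7T) behave alike in S. mutans, but in S. gordonii you should expect roughly thousandfold selection from A7T and essentially none from A7S. That estimate rests on one strain, so check yours.

1. Read the repressor, promoter, ribosome binding site and fst-sm. Obtain A7T if you lack it, and check that your host has no matching antitoxin.
2. Insert A7T at sspB, alongside your own version if it differs.
3. Plate dilutions of several clones with and without 1% xylose. Divide uninduced by induced CFU/mL to get R. You want at least 1,000 and normal uninduced growth.
4. If R is near one, switch variants and test another locus.
5. For replacement frequency f, calculate p = f/(f + 1/R). Picking ln(0.05)/ln(1 − p) colonies gives a 95% chance of a hit. At f = 0.001, you need five with R of 1,000, but thousands without selection.

Include a no-DNA control, confirm marker loss, sequence the deletion and complement any phenotype.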